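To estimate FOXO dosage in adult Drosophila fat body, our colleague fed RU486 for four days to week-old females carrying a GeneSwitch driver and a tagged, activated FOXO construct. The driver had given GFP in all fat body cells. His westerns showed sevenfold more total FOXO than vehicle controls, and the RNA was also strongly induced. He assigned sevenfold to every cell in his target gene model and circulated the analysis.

The assignment to every cell is the step to revisit. In this tissue, uniform GFP can coexist with an activated transcription factor accumulating in only a minority of nuclei. That evidence is narrow and the cause unknown, so he must check his own construct. His RNA and protein assays both average away the answer.

He should repeat the same feeding in week-old females, immunostain the tag alongside vehicle controls, and measure every DAPI-marked fat body nucleus, with background removed and no clipping. A common upward shift would vindicate his input. Failing that, he needs each fly's fraction, f, above a control-based threshold.

With similar cells and nonresponders at baseline, responders average R = 1 + (7 − 1)/f. Were f 0.2, his model should contain 20% of cells at 31-fold and 80% at baseline, with outputs averaged afterward. Unresponsive tissue carried along in the dissection would make R an underestimate.

He should also bootstrap biological replicates, test other thresholds and compare R with the images, remembering that his blot includes cytoplasmic FOXO.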